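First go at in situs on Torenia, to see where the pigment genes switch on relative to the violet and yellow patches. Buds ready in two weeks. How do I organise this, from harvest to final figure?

I'd use DIG-labelled RNA probes on wax sections from a series of bud stages, photographing every bud fresh because the colour will be gone by the end of the in situ. Start the probes now, as they are the likeliest delay.

1. This week, choose your targets. DFR or ANS reports anthocyanin synthesis, and F3′5′H the violet branch. Check which pigment makes your line's yellow before choosing its marker. Histone H4 is a good positive control.
2. Next week, transcribe antisense and sense probes of about 400 to 800 bases, check them by gel and dot blot, and practise sectioning spare tissue.
3. Harvest five or six buds at each of four stages, from unpigmented to clearly patterned. Expression precedes colour, so the youngest may be ready early. Record lengths, open the larger buds, nick one side for orientation and photograph with a scale.
4. Immediately vacuum infiltrate with cold, fresh 4% paraformaldehyde and fix overnight at 4°C. Remove the calyx first, since it traps air. Dehydrate and embed over four or five days, leaving out eosin, which could mask pigment.
5. Cut 8 µm sections crossing both colour regions, and dry on charged slides overnight at 42°C, keeping everything RNase free. Check them under brightfield before dewaxing. Snapdragon pigments can survive this far, and Torenia's may too. Photograph any colour now, so you can compare pigment and signal in the same section.
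6. Run a three day pilot on one stage. Try 1 µg/ml proteinase K at 37°C for 15 and 30 minutes, with two probe dilutions. Hybridize overnight at 50 to 55°C, then use anti-DIG-AP at about 1:1250 and NBT/BCIP. If H4 is blank, troubleshoot the tissue and protocol before remaking pigment probes.
7. Run at least three buds per stage, putting different probes on neighbouring sections and developing sense controls for equally long.
8. Build the figure with one row per stage, showing the fresh bud with its cutting line, the antisense section (beside its photograph in wax, if colour survived), an epidermal close-up and the sense control, all with scale bars.

Allow six to eight weeks from harvest. Also freeze dissected violet and yellow tissue on harvest day, so RT-qPCR can give you a coarser answer if the in situs struggle.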